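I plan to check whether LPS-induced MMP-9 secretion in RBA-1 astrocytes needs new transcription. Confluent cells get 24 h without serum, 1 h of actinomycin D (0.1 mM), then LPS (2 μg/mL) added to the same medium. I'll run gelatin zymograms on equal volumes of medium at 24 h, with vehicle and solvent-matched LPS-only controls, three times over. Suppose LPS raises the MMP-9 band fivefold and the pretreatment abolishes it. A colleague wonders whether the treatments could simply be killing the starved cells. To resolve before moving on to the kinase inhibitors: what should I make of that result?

LPS alone is unlikely to be killing many cells, since those wells secrete fivefold more MMP-9. The actinomycin D is another matter. At 0.1 mM it is about 125 μg/mL, roughly 25 to 100 times the usual concentrations for blocking transcription, and it stays on starved cells for 25 hours. Substantial death is likely. Dying cells stop secreting, and loading equal volumes makes no allowance for that. The solvent controls and three repeats cannot separate this from a specific block. Loss of the constitutive MMP-2 band, if present, would be a further warning.

I should titrate from about 0.01 to 1 μM, with and without LPS, measuring viable cell counts and LDH release at 24 hours. Measuring MMP-9 pre-mRNA at around 4 to 6 hours would test transcription before much death occurs. The kinase inhibitors should get the same viability check.

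My colleague is right about the inhibitor. The missing band would not establish a need for new transcription, so I need to reproduce it at a dose the cells survive before moving on.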